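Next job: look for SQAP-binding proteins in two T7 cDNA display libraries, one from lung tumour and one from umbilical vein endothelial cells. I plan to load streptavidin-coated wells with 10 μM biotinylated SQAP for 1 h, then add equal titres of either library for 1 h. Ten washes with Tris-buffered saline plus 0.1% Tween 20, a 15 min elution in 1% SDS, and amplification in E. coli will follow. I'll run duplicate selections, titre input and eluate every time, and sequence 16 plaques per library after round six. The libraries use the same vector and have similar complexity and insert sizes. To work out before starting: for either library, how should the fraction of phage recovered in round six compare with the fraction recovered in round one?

There is no preclearing step or biotin-only well, so peptides that bind streptavidin or plastic can be selected alongside SQAP binders. Could that change the expected trend? Sticking through the coat is shared by all clones, so it adds a roughly constant background that ten Tween washes should keep low. Sticking through a displayed peptide is heritable, so those clones would enrich and push recovery upward, just as SQAP binders would. Neither reverses the trend, although a rise alone will not identify what the phage bind.

For either library, the fraction recovered should be clearly higher in round six than in round one. Initially binders are rare, and the eluate is mostly background. Each cycle increases their share of the input, so eluate titre divided by input titre should climb, perhaps roughly ten- to a thousandfold, and may plateau before round six. Nothing here predicts which library will rise more.

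Plot that ratio by round for each duplicate. Clones recurring among the 16 plaques become candidates for binding tests with and without SQAP.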